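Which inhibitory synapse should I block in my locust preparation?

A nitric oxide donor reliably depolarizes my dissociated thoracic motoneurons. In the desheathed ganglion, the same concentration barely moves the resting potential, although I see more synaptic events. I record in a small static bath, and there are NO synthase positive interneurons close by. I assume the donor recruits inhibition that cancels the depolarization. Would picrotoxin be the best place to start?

Test first whether those interneurons already supply enough NO to saturate the response. Dissociation removes that background along with the synapses, and extra synaptic events need not shift the baseline.

Incubate ganglia with an NO synthase inhibitor such as L-NAME, alongside time-matched vehicle controls. Apply your original donor dose and compare the voltage changes between spikes. Lengthen the incubation until any recovery levels off. If inhibited ganglia respond more like your cultures, prior saturation is the likely explanation. Evidence across cell types is thin, so let this comparison decide whether to pursue synapses.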